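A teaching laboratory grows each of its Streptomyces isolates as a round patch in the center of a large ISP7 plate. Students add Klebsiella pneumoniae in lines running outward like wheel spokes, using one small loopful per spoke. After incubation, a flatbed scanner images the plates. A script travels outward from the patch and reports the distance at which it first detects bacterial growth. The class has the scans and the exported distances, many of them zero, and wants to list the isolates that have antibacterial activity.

**Question 1. What does a zero from this script establish?**

It shows only that something grew beside the patch. An indicator can survive there and still be suppressed farther out, a pattern known as a paradoxical zone or Eagle effect. The script stops at the first growth, so it gives the same score to a healthy spoke and one with a long empty middle. Neither the radial layout nor the scanner removes that weakness. The pattern is known with these organisms on ISP7, although the evidence is limited, so the class should inspect its scans before rejecting anything.

**Question 2. Can a spoke that fades toward the rim be counted as inhibited?**

It cannot be counted yet, because a small loop runs short of cells as it travels. Repeat such plates with the indicator adjusted to 0.5 McFarland and applied evenly by swab. Make the spokes long and well separated, and mark both ends. Prepare identical spokes on replicate plates of the same medium and age without Streptomyces, and require uniform growth on these. Swab some spokes from the rim inward as well. True inhibition should stay at a similar distance from the patch, while depletion moves with the stroke.

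**Question 3. How should the analysis be changed?**

Have the script read every spoke to its end and compare each position with the controls. Label stretches as normal, impaired or empty, counting thinning only when it exceeds the variation among controls. Record each stretch's boundaries from the patch edge, calculate length as end minus start, and sum empty and impaired lengths separately. Flag spokes that grow better near the patch, and check by eye whether that growth is confluent or consists of separate colonies, which might be resistant variants.

List an isolate as inactive under these conditions only if its spokes match the controls everywhere. Retest flagged isolates with fresh inoculum, and consider a dilution series of culture extract to confirm an inhibitor. The pattern itself reveals neither mechanism nor potency.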